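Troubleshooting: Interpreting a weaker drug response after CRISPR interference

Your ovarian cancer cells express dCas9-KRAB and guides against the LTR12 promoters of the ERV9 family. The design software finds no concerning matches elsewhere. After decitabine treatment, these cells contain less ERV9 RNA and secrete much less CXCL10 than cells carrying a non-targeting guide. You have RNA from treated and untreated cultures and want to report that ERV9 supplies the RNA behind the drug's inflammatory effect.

Find out which other endogenous retrovirus families went down before naming the source. Their double-stranded RNA can activate interferon and NF-κB, and those pathways can activate retroviral promoters. Repressing ERV9 could thus quiet families that dCas9 never binds, which guide software cannot predict.

1. Pick about five families that are expressed or induced by decitabine in your line. Include distant families with no guide matches.
2. Align and cluster the copies of each, and put primers in each cluster's most conserved stretch. Confirm that they cannot amplify ERV9.
3. Run them alongside ERV9 for each guide separately, with and without drug. Include biological replicates and no-reverse-transcriptase wells, since genomic copies amplify readily.
4. Subtract the reference-gene Ct from each family's Ct, then subtract the corresponding value for the equally treated non-targeting control. This gives ΔΔCt, and the fraction left is 2^(−ΔΔCt). Accept a family as unaffected only if its confidence interval rules out a drop large enough to matter.
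5. If others decline, report that CXCL10 fell with reduced expression of several families following ERV9 targeting. ERV9 might initiate the response while providing little of the active RNA. If they hold, claim specificity within your panel.
6. To examine the RNA involved, immunoprecipitate double-stranded RNA and quantify each affected family against input. Use strand-specific reverse transcription too, because ordinary assays merge sense and antisense transcripts.

A second guide giving the same result argues against stray binding, but both guides would trigger any feedback. To explore that, inhibit interferon or NF-κB signaling in control cells and restore it in repressed cells. Feedback predicts that the other families will fall and rise, respectively, although this test is unvalidated.

The evidence for such spreading is slim, comes from hairpins and leaves the mechanism open. Your panel will show whether it happens here.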